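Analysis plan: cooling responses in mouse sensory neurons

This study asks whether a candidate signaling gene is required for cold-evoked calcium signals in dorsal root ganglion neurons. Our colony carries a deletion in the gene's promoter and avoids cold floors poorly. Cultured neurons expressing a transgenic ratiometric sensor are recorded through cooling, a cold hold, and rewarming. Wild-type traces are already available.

Requirement will be judged from a confirmed null imaged alongside the promoter mutant, because impaired avoidance does not establish complete loss of function in these cells. Cooling, hold, and rewarming will each be scored as (Rf − R0)/R0, comparing the phase's mean ratio with its baseline in windows fixed from wild type. A single peak could conceal a selective loss. Since the null might also weaken sensor expression, faint cells will be retained and exposed longer, with matched controls. A phase will count as absent only where a wild-type-sized change would exceed noise.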